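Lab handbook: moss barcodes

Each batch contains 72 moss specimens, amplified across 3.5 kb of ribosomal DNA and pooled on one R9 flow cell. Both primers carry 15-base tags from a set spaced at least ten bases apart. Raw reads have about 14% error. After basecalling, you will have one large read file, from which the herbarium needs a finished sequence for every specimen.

1. Require both tags, allowing two edits in each, and set primer tolerance separately. This matters most. Despite the spacing, indels and matches to flanking sequence let foreign reads through at four edits, which can raise consensus error about tenfold.
2. Filter by length and quality, then count. Plan for 100 or more reads per moss and require 30, because shallow coverage leaves sequence errors.
3. Retry specimens below 30 at three edits, and resequence any that remain short. New sequencing adds depth without weakening assignment.
4. Cluster each specimen's reads before building and polishing its consensus, because intruders may not be outvoted. Other mosses from the batch suggest crossover, while fungi may simply have been co-amplified.
5. Rebuild a few deep specimens from repeated random subsamples of several sizes and compare with independent references. If error is still dropping at your usual depth, sequence more.
6. Leave some tag pairs unused, and stay below the tolerance at which their share of reads jumps. Our defaults have narrow support, so recheck whenever chemistry, tags, or software change.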